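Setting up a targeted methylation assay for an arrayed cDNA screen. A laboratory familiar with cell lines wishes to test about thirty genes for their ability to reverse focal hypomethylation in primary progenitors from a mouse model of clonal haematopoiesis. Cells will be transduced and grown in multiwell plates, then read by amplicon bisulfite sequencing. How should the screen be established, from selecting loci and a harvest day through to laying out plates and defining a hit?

I'd build the screen around a small pilot with empty vector and a positive control. Assuming a Dnmt3a model, use wild-type DNMT3A as that control. Cells retaining functional DNMT3A, including R878H/+, can partly remethylate over two weeks with empty vector alone, probably because cytokine culture keeps DNMT3A high. This shrinks your assay window, so measure it in your own medium. Dnmt3a-null controls should barely move.

Choose 12 to 20 regions from existing genome-wide data that are at least 30 points hypomethylated in fresh mutant progenitors and change little with myeloid differentiation. Add constitutively methylated and unmethylated controls. Design 150 to 250 bp amplicons covering five or more CpGs, with adapter-tailed primers that avoid CpGs. Test them on 0, 25, 50, 75 and 100% methylated mixtures, and keep the best eight to twelve, favouring those that stay low with empty vector.

Prestimulate lineage-negative marrow overnight in serum-free medium with SCF at 100 ng/mL and TPO and FLT3L at 50 ng/mL. Transduce on RetroNectin with a fluorescently marked vector, aiming for 30 to 50% positive cells. Unlike lines, these cells differentiate, so feed every two to three days and keep them below a million per mL. Sample on days 0, 4, 8 and 12, and choose the earliest harvest with clear rescue over same-day empty vector. Use that gap to check your replicate numbers and hit threshold.

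For the screen, seed about 30,000 cells per well in 96-well plates, with duplicate wells from each of three or four mice. Randomise positions and fill the edges with PBS. Each plate needs four empty-vector wells, the positive control, catalytically dead DNMT3A and wild-type cells. Sort at least 10,000 reporter-positive cells per well, recording Kit and CD11b as you go. If sorting is impractical, use drug selection after a kill curve. Aim for 1,000 reads per amplicon and conversion above 99%, remembering that extra reads cannot compensate for too little DNA.

Define a hit beforehand, for example a panel-average gain over same-plate empty vector of at least ten points and three control standard deviations, consistent across mice. Retest hits with fresh virus and new mice, comparing matched cell populations. Score poorly expressed constructs as untested, since large cDNAs often give low titres.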